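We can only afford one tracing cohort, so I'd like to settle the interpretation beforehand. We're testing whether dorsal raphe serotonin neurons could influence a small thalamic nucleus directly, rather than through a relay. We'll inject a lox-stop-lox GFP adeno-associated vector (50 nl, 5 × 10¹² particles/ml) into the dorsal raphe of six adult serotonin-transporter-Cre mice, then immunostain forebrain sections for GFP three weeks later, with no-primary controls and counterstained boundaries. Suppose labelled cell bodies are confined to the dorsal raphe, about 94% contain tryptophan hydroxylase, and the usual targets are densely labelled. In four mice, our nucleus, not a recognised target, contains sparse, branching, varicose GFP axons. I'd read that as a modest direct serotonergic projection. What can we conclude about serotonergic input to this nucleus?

I first need to know where these axons come from. Labelled cell bodies are confined to the dorsal raphe, and adult injection avoids recording developmental transporter expression in thalamic neurons. Labelling through a relay should also leave GFP cell bodies elsewhere. Branching and varicosities favour a terminal field over passing fibres, while the staining controls and counterstain address background and location. A direct raphe projection looks reasonable.

Is it serotonergic? The 94% describes cell bodies, and I can't transfer it to the axons in one nucleus. If 2,000 cells were labelled, about 120 would lack detectable tryptophan hydroxylase, and a handful could supply a sparse arbor. Some may be staining failures, but lox-stop-lox cassettes can leak through read-through or loss of the stop sequence during vector production. This injection delivers 2.5 × 10⁸ particles, so rare events could label neighbouring glutamatergic, GABAergic or dopaminergic neurons, and immunostaining would amplify weak expression.

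Do the other observations exclude that? Dense labelling of the usual targets shows only that the majority behaves as expected. No-primary controls cannot detect real GFP in the wrong cells. Four positive mice would fit either a weak serotonergic projection or recurring off-target labelling. So the alternative survives, and I need to identify the axons themselves, which is possible within this cohort.

On GFP alone, I'd conclude that there is a sparse, probable direct projection from the dorsal raphe, with its transmitter unresolved. I'd reserve sections through the nucleus and co-stain for GFP and serotonin transporter, checking overlap within individual axons in confocal stacks against a known target in the same brains. I'd call the projection serotonergic only if those particular fibres are double-labelled.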